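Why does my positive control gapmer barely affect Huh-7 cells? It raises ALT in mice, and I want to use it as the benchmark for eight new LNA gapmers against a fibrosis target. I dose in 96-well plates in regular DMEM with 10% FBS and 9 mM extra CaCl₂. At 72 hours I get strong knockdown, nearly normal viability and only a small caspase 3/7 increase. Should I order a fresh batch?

Your knockdown suggests that the batch is active and entering the cells. Change the sugar first. Regular DMEM lets Huh-7 cells make much of their ATP from glucose by glycolysis, so they tolerate mitochondrial injury that may matter in the liver. Substituting galactose forces them to use oxidative phosphorylation and can make death and caspase activation far more obvious.

1. Mix 43.55 mL glucose-free DMEM, 5 mL FBS, 0.5 mL of 1 M galactose and 0.45 mL of 1 M CaCl₂. Oligo or vehicle supplies the last 1% of the 50 mL. This gives 10% serum, 10 mM galactose and 9 mM added calcium. A base with 4 mM glutamine and 1 mM pyruvate is conventional. Do not use low-glucose DMEM, which contains about 5.5 mM glucose.
2. Make an otherwise identical medium with glucose.
3. In both media, titrate your candidates, your benchmark and a gapmer that mice tolerate up to about 2–3 µM. Include oligo-free wells.
4. Measure viability and caspases across days two to five, and keep the times that best resolve the controls. Expect toxicity to begin around 48 hours and cell loss by about 72.
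5. Subtract background, then divide by the oligo-free signal for the same sugar and calcium.
6. Reject the run if untreated galactose cells are unhealthy or the controls overlap. Otherwise, set thresholds from the controls and flag concentration-dependent effects in galactose, even where glucose wells look normal.
7. Follow up with propidium iodide for death and JC-1 for depolarization. A stronger effect in galactose suggests mitochondrial involvement, which may be indirect.

There is little gapmer evidence behind this so far, so test any other oligos for which you have animal results. Human cells can miss mouse-specific RNA off-targets and immune-mediated injury, and caspase activity in a plate does not prove apoptosis in the liver.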